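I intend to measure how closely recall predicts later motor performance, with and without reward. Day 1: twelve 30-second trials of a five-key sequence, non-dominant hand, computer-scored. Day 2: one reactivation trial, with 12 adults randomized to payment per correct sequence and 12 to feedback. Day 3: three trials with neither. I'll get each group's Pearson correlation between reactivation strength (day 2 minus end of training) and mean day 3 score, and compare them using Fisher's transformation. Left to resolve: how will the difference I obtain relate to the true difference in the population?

Suppose we get the wrong difference despite sound randomization and scoring. One extreme participant could be responsible, since a single point among twelve can move a correlation by several tenths. Scatterplots and leave-one-out estimates would expose that, and it has no built-in direction favoring reward.

We also measure reactivation by subtracting one noisy score from another, using just one day 2 trial. That weakens correlations relative to those for error-free recall. It would mainly shrink a real difference, unless payment substantially changed reliability, which we have no particular reason to assume.

Ordinary sampling error is the larger issue. On Fisher's scale, our difference has a standard error of the square root of 2/9, or 0.47, giving a 95% interval of about ±0.92. Even with identical population correlations, we'd see a gap exceeding 0.47 roughly a third of the time.

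So our result will be an approximately unbiased but very imprecise estimate of the population difference for these measured scores. It could be too large, too small or, for a modest effect, reversed. We should report it with its interval whatever happens. Systematic exaggeration enters if we take it seriously only when significant, which requires something like correlations of 0.73 versus zero.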